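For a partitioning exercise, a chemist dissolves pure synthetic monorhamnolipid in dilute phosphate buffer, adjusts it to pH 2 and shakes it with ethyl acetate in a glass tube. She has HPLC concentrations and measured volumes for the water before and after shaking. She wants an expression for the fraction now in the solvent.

Concentration times volume gives the starting mass S and the final aqueous mass A. Conservation of mass requires S = A + O + I, where O is in the solvent and I is caught between the liquids. Recovery is therefore O/S = (S − A)/S − I/S.

In culture supernatants, I can be large at an unsuitable pH, apparently because proteins and peptides form a trapping layer. Synthetic compound in buffer supplies neither, so I is negligible. Hence O/S = (S − A)/S, and she can calculate recovery from her aqueous measurements as usual.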